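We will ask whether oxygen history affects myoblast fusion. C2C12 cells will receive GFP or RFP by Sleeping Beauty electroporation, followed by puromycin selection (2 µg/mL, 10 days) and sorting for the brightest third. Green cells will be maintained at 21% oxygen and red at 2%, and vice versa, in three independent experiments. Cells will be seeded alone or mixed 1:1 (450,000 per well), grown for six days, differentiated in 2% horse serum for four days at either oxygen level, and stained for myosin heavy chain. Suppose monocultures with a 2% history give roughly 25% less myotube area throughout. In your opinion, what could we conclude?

Let's draw the comparison as a grid, with oxygen history down the side and colour and differentiation oxygen across the top. The 25% deficit follows the 2% history across every column, so we need to ask what else could follow that row.

We might worry that transposon insertion, puromycin and bright fluorescent protein expression impair differentiation. They could somewhat, but both histories go through the same process, and sorted pools average over many insertion sites. To create our result, the damage would have to fall on the green cells in one arrangement and the red cells in the other. The colour swap makes that very unlikely.

Next we might wonder whether the 2% cells simply reach differentiation in smaller numbers. But 450,000 C2C12 cells in an ordinary culture well should become confluent well within six days, so a modest growth difference has time to level out. A shortfall large enough to explain a quarter of the area is unlikely, and counting nuclei in the stained wells would reveal it.

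So we can conclude that prior culture at 2% oxygen leaves these cells forming less myotube area than prior culture at 21%, and that the effect persists through four days of differentiation at either level. Area combines differentiation, fusion and myotube growth, so we would score myosin-positive nuclei and nuclei per myotube before calling it specifically a fusion defect. The mixed wells can then tell us whether partners with a 21% history rescue it.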